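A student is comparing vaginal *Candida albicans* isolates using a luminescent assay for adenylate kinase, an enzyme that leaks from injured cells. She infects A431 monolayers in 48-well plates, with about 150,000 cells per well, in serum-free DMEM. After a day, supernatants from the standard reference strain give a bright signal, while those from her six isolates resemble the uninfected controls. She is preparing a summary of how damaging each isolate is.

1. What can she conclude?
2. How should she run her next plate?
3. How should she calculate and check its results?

**Answer 1.** Calling the isolates harmless would confuse their behavior in one medium with their ability to injure cells. Leakage depends on hyphae and their toxin, candidalysin. In serum-free DMEM, most vaginal isolates get no further than yeasts or short germ tubes. The reference is exceptionally filamentous, so its signal cannot show that the conditions suit the others. She cannot rank them yet, whichever leaked enzyme she measures.

**Answer 2.** The essential change is to infect in RPMI-1640, where most isolates can filament.

She should grow the cells to confluence, preferably in RPMI with 10% serum, and leave them overnight in RPMI without serum. She then replaces this with 200 µL of serum-free, phenol red-free RPMI and adds 200 µL of yeasts suspended in the same medium. One yeast per 100 cells means 1,500 per well, so the suspension should contain 7.5 × 10³/mL. Reference and uninfected wells belong on the same plate. After 24 hours at 37°C in 5% CO₂, she centrifuges gently and reads the supernatants. Serum is a poor shortcut because it drives even weakly filamenting isolates into hyphal clumps.

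**Answer 3.** Relative damage equals 100 × (isolate − uninfected)/(reference − uninfected). She should verify that uninfected cells tolerate the medium change, that infected wells contain hyphae, and that isolates exceed background on separate days. If the reference is still the only positive, the conditions remain suspect. Her ranking should rest on measured damage, since the proportion of hyphae predicts it unreliably.

With LDH, isolates typically reach about a tenth to a third of the reference value. Support for these conditions is limited to vaginal isolates on A431 cells with that readout, so she should pilot her kit and plate size with a few isolates first.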